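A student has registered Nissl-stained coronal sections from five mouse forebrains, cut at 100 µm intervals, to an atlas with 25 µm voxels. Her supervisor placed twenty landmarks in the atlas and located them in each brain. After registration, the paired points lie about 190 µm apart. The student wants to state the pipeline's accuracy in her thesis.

**1. Is 190 µm the pipeline's error?**

It is the combined error of pipeline and supervisor, and the human share can be several times the larger. A second marking session cannot settle this, since he may choose the same wrong section again.

**2. How can she separate the two?**

She reslices the atlas obliquely every 100 µm, randomly rotates and shifts the slices (initially up to 2.5° and 10 pixels), adds warps from real registrations, and alters the contrast. The saved transforms give the true mapping G and the section position s of each landmark a. The unchanged pipeline, including its angle and plane search, estimates T. Her supervisor, working blind, places marks h on the unregistered stack. She reports |G(h) − a| for him, |T(s) − G(s)| for the pipeline and |T(h) − a| for both, multiplying voxel distances by 25 µm.

**3. What can she then conclude?**

If his error is near 190 µm, the real measurement has probably reached his limit. If his is far smaller, she should inspect real overlays for misregistration or ambiguous anatomy. Either way, simulated pipeline error is optimistic, because those slices are untorn and match the atlas.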